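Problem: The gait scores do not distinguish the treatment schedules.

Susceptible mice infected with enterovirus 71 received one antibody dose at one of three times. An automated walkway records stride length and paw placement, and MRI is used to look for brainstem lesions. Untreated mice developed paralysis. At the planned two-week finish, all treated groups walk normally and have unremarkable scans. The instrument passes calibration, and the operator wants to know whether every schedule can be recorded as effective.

Likely cause: The readout may be too early. Gait and MRI reveal damage, so both can look normal while infection persists. One antibody dose may merely delay neurotropic disease, including in immunocompetent hosts. Virus can resurge two to three weeks after dosing, with deaths possible beyond two months after infection.

Main remedy: Extend observation to several months and judge each schedule by survival to a predefined humane endpoint. Do not stop because the animals pass week three.

Then complete these checks.

1. Analyze each dosing time independently. Use imaging that detects infection to confirm that the times fall before and after nervous system entry. Expect earlier treatment to work better, but test this, because limited evidence allows for the reverse.

2. Determine the antibody's half-life from serial serum samples. Calculate the remaining fraction as 0.5^(days since dosing/half-life). Virus may surge with a third to a half left, so detectable antibody is no guarantee.

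3. Track the inoculation site, spinal cord and brain throughout, using an established reporter model in a parallel cohort if necessary. Increase welfare checks when brain signal appears or climbs, since illness may follow within days.

4. Add treated animals that lack adaptive immunity. They show the delay available without it. Matching rebound times in intact animals point to failed host control.

5. Run an Fc-disabled antibody of equal neutralizing potency. Losing effector functions can sharply lower survival, which a neutralization assay will not reveal.

6. Assay apparently cured animals by quantitative RT-PCR at the end. Even reporter imaging can overlook burdens under about 10,000 transcripts per microgram of brain RNA, and healthy animals can carry viral RNA for months.

Limits: Late relapse is best documented for lyssaviruses, and laboratories report mixed outcomes, so use the extended follow-up to check your model. Small groups give uncertain rankings. Repeated doses or vaccination may change the pattern.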